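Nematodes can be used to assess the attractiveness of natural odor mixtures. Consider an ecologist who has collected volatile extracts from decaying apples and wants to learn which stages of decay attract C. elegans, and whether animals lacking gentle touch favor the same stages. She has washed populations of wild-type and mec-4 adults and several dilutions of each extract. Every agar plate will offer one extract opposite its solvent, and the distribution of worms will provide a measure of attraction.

Let the washed worms spread out before any extract touches the plate. Blot both strains and leave them for 15 minutes, approximately the time that mec-4 clumps take to break up. An extract starts evaporating as soon as it is spotted, so applying it immediately would offer wild type a fresh source and the mutant an aged one. Ignoring animals at the starting point leaves this inequality intact, as does simply running longer.

Once the worms are separate, apply 1 µL of extract and 1 µL of solvent on opposite sides. Five minutes afterward, add 1 µL of 1 M sodium azide to each. Azide laid down at plating could immobilize animals that had nothing to smell.

Hold all plates at 18–22°C for one fixed period exceeding two hours. Count immobilized worms within equal circles and calculate (extract − solvent)/(extract + solvent). Note the proportion captured, and confirm that blank plates give roughly zero.

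These intervals are working values from a single allele, and the azide delay has not been optimized. Watch your own strains after washing and let the slowest set the wait for all.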